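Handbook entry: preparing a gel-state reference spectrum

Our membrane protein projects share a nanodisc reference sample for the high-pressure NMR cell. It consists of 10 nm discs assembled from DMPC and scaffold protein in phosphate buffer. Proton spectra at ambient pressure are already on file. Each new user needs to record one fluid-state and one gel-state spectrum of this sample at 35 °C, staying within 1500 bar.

1. Use the ordinary DMPC phase diagram, which gives a midpoint of roughly 600 bar at 35 °C. An embedded protein can delay gelation by another 600 bar or so by disordering nearby lipids, but these discs contain only lipid and scaffold, so no correction applies.
2. Record the fluid spectrum at 1 bar and the gel spectrum at 1200 bar, since both lie well clear of the midpoint.
3. Wait 15 minutes before each acquisition so that the sample equilibrates.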